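A retinal flat mount is supposed to let you take a census of the retina's cells. But dissection nibbles away a variable amount of the border, where few cells live. Your density comes out high and your total low, however carefully you count.

An overnight culture of mouse intestine is supposed to reveal which genes a stimulus switches on. Yet the villi lining it slough off, and the response can go with them. Pick out the tissue and you get plenty of RNA, from the wrong cells. Both procedures collect by position, while the quantity of interest is unevenly spread.

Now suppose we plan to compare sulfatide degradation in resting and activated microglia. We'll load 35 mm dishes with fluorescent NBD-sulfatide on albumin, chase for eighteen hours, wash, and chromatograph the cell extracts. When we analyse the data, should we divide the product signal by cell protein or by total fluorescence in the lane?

Ask first what is in the numerator. Our washed microglia are the gut wall, or the centre of the retina, and we have sampled nothing around them. In human fibroblast cultures, most labelled products pass into the medium. We should suspect as much here, and neither denominator would repair the shortfall. If activation increased export, we might even report that it slowed degradation.

So keep the chase medium. These products won't pellet like villi, so collect them on C18, and compare medium with cells under both conditions. Try loading the anionic lipid as though it were DNA, with 5 nmol in 1.5 µL methanol plus 1.5 µL FuGENE HD per dish for six hours. This does load microglia, although its three- to fourfold advantage over albumin is established only in an astrocytoma line. Then add the products in the medium to those in the cells, and divide that sum by cell protein.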